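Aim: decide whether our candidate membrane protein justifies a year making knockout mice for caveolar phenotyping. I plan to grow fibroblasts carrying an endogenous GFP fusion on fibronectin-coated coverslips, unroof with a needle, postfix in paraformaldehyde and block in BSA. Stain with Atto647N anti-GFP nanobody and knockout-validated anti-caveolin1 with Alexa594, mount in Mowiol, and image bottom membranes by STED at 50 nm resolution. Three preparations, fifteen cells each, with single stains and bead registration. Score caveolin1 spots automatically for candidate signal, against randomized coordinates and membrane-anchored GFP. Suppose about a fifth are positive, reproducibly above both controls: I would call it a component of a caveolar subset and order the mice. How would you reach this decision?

Suppose we have that reproducible fifth in front of us, and ask what else could produce it. Channel bleed-through and misalignment are covered by the single stains and beads. Atto647N can stick to membranes, but the membrane-anchored GFP sample receives the same nanobody, so general stickiness should not produce an excess over that control. Endogenous tagging removes most concern about overexpression, and the caveolin antibody is knockout-validated.

Now let's draw the scale. A caveola is roughly 60 to 80 nm across, similar to our lateral resolution, and ordinary STED resolves much less well in depth. Unroofing leaves behind cortical actin, attached vesicles, clathrin structures and pieces of endoplasmic reticulum. A protein on any of these, beside or above a caveola, could score as positive. Nor is every caveolin1 spot a caveola, since caveolin also occurs in small scaffolds and vesicles.

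Our controls don't settle this. Randomised coordinates and membrane-anchored GFP tell us the overlap expected from a broadly distributed signal. Caveolae, however, gather in particular regions, often along actin fibres, so a protein that favours the same neighbourhood could beat both controls every time. A positive fraction of one fifth fits that explanation as comfortably as it fits a true subset. A cavin stain would help identify caveolae, but would leave the problem of neighbouring structures.

We should add one step before ordering the mice: correlate the fluorescence with platinum replica electron microscopy of the same unroofed membranes. We can then see whether the candidate signal centres on recognisable caveolar coats or on something adjacent, and order only if it follows the caveolae. That costs roughly weeks to a few months, against a year of mouse work. For now, we can be fairly confident of proximity to caveolin1, but calling the protein a caveolar component carries a substantial risk of being wrong.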